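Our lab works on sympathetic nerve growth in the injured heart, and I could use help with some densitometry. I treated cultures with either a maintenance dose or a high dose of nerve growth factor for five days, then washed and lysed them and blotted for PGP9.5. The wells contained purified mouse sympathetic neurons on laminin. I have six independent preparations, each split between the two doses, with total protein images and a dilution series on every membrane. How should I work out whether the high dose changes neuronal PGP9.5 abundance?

A band on a blot pools the protein from every cell that was lysed, so its meaning depends on which cells were present. In ventricular tissue, that matters a great deal. Cardiomyocytes also make PGP9.5 (UCHL1) and appear to supply most of it even in healthy mouse myocardium, which prevents a homogenate band from measuring nerves. Your wells held purified neurons on laminin, with no cardiac muscle to contribute. You can read the band as neuronal PGP9.5 and use ordinary densitometry.

1. Use the dilution series to confirm that both the PGP9.5 signal and the total protein stain are in their linear ranges. Choose an exposure with no saturated bands.
2. Measure the band at about 25 kDa with the same box size in every lane, and subtract local background in the same way throughout.
3. Measure total protein over the same span of each lane. Divide the band signal by that value to correct for loading and transfer.
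4. Average any replicate wells or lanes within each preparation and dose. Your sample size is six, because the preparations are the independent units.
5. For each preparation, divide the normalized high-dose value by the normalized maintenance value, using lanes from the same membrane.
6. Take the logarithm of each of the six ratios and test their mean against zero. This is a paired t test on the log scale. Transform the mean and its 95% confidence limits back to obtain the fold change and its interval.
7. Plot all six pairs so that readers can see how consistently the preparations respond, and keep the uncropped images with the analysis.

Report the outcome as PGP9.5 per unit of total protein in cultured sympathetic neurons. That is the quantity you asked about, and the membranes you already have are enough to estimate it.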